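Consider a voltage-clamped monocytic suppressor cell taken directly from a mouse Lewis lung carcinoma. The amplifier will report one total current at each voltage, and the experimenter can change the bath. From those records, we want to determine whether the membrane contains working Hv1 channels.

Write the total as I = a + bV + G·P·(V − E), where a + bV is linear leak, G is maximal channel conductance, P is open probability and E is the reversal potential.

Finding E requires measuring where the last term approaches zero. In these cells that term is often below 100 pA at best, so tails may be unresolvable. Test a few cells before giving them up.

The other factors remain accessible. At pH 6.2 inside and 7.4 outside, activation begins around −15 mV, so P is nearly zero from −60 to −30 mV. Fitting that stretch of a two-second ramp from −60 to +150 mV yields a and b. Refit for every sweep, since leak can drift. Then I − (a + bV) near +145 mV estimates channel current where opening and driving force are both large.

External acidification raises threshold about 40 mV per unit and reversibly reduces this remainder. ClGBI at 200 µM, applied last, cuts it by about three quarters. Neither test locates E, so conclude Hv1 from the pair while declaring selectivity unmeasured.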